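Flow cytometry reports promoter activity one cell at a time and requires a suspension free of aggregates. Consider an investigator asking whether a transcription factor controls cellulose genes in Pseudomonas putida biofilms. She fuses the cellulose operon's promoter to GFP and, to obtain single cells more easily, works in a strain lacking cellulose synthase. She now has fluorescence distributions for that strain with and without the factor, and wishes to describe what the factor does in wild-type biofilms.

These distributions describe regulation in cells that cannot make cellulose. Blocking a matrix pathway can alter how its promoter responds to a regulator, even though no known regulatory gene was removed to create the block. A clear shift may therefore almost disappear in producing cells, whichever instrument records it. How often this happens, and why, remains unsettled.

The proper design has four reporter strains: wild type, each single mutant and the double mutant. Grow them together under biofilm conditions, disperse each entire culture identically and gate on single cells. Because gating excludes cells still in aggregates, check the result against fluorescence per unit of total protein in whole-culture lysates.

Treat independent cultures as the replicates. Within each background, calculate the ratio and the difference of mean fluorescence without and with the factor. The interaction term of a two-way ANOVA on log fluorescence tests whether the ratios differ.

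Conclusions about wild-type biofilms come from the cellulose-producing pair. A shift found only without the synthase, and confirmed in rebuilt strains, is reported as specific to that background.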